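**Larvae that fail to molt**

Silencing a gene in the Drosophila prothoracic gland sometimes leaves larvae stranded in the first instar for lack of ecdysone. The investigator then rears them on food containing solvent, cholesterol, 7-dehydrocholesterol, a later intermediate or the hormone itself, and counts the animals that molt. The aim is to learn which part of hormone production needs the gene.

Counting one molt as rescue can wrongly implicate cholesterol supply, because extra substrate can carry most larvae with a broadly weakened pathway into the second instar. Instead, record the furthest stage reached by day 5 at 25°C. Using third-instar fractions, calculate (precursor − solvent)/(ecdysone − solvent), provided ecdysone rescues well. Values near one mean full rescue. Essentially normal development on cholesterol suggests faulty uptake or trafficking. A sharp jump between successive compounds brackets the last limiting step. A gradual rise suggests pathway-wide weakness, which remains a hypothesis until ring gland enzyme transcripts agree.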